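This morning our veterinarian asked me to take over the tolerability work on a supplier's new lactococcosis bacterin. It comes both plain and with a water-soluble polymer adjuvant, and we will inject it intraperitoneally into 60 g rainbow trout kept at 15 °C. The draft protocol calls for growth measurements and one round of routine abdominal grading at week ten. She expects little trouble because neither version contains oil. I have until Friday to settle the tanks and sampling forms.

What would a clean result under this draft tell me? Routine grading means Speilberg, so I would learn that the organs were not stuck together in week ten. Pigment does not register until grade 5, and trout can have it with no adhesions at all. Leaving out oil is no guarantee, as something like half the fish may show early spots from bacterin alone.

So the form matters most. Beside Speilberg I want one column for pigment and another for adhesions, both using 0 for none, 1 for a single lesion, 2 for moderate and 3 for extensive. I will add a reminder to examine the fat just under the injection point.

A fish full of fluid could still pass all three columns. I must check for a distended belly before picking up the scalpel, cut ventrally around the injection point, and have separate boxes for fluid and vaccine remnants. That also protects my growth data, because fluid pushes up K = 100 × weight (g) / fork length (cm)³.

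Fibrin deposits would slip through too. Even from unremarkable fish, I will fix the injection site and underlying fat, heart, liver, spleen and anterior kidney. I need hematoxylin and eosin for necrosis and inflammation, plus martius scarlet blue to pick out fibrin in red. Finding it in vessels would make me suspect thrombosis.

For tanks, the plain version already supplies my antigen-only group. I will add an oil-adjuvanted comparator, uninjected fish and buffer-injected fish, since injection can itself cause pigment. I will also add a week-three necropsy, or swelling and spots may be gone before I look.

At each date I will apply Kruskal–Wallis and then Dunn's test to each score, and list all findings as affected/examined. That day's controls will show me the normal distribution and frequency of fibrin, melanomacrophages, Mott cells and liver vacuoles.

My expectations about frequency and timing have slender support, so I will trust our counts over them. I cannot assume that small spots impair welfare or that the vaccine causes clots.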